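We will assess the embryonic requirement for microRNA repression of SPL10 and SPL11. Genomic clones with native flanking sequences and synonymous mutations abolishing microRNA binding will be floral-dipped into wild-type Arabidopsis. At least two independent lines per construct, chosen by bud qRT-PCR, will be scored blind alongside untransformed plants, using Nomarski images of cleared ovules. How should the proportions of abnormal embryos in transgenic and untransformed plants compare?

SPL10 and SPL11 are normally held at low levels in early embryos by miR156. Synonymous changes in the binding site preserve the proteins, while native flanking sequences should keep transcription in its usual places. The resistant copies should therefore act dominantly, producing excess protein despite the wild-type background.

The clones also add gene copies, which untransformed plants do not control for. For dosage alone to explain the defects, a few extra copies would have to disrupt embryos even with their microRNA sites intact. Such copies would still be repressed by miR156, and their likely contribution is modest beside the loss of strong repression. Choosing the highest bud expressers could favor multicopy lines, but dosage remains the less likely explanation. Equivalent lines with an intact site would make the attribution firmer.

Floral dipping can also disrupt genes or produce chromosomal rearrangements. Rearrangements are common enough to matter in a single line, but typically cause failed gametophytes and aborted ovules, which can be scored separately from mispatterned embryos. Independent insertions are unlikely to produce the same division defects by accident.

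Clearing can distort delicate cells, and poorly oriented embryos can look abnormal under Nomarski optics. These effects apply to both groups, however, and do not create new cell walls. With blind scoring at matched stages, they should add only a small shared background.

The transgenic plants should show a higher proportion of abnormal embryos than untransformed plants, whose background should be roughly a few percent or less. Altered early divisions and patterning are the likeliest defects, with incomplete penetrance that varies among lines. In a selfed plant hemizygous at one locus, only about three quarters of embryos inherit the transgene, and the affected fraction will probably be well below that. A consistent excess across independent lines would support an embryonic requirement for microRNA repression of these genes.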